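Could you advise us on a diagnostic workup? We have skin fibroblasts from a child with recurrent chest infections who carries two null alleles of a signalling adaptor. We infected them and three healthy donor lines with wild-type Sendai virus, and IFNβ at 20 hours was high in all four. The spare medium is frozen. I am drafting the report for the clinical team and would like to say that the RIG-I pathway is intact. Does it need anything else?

For now, write only that IFNβ secretion was normal with this virus, dose and time. Fibroblasts missing a partial contributor can respond fully to wild-type Sendai, so the pathway question is still open. That warning comes from a single adaptor in mouse cells, and you will need to test whether it applies to your patient.

1. Thaw the medium and assay IL-6. NF-κB can fail while interferon is preserved. If IL-6 is low, check IκBα transcript induction.

2. Most importantly, challenge all four lines in other ways. Put established Sendai strains defective in the C or V antagonist alongside wild-type virus under identical conditions. Also use Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Measure IFNα, IFNβ and IL-6 for each.

3. Assess IRF7 phosphorylation as well as IRF3 dimers. Resting fibroblasts have little IRF7, so express it equally across lines. Because stimulation degrades it, divide each phospho-IRF7 signal by total IRF7 at time zero.

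4. Restore the adaptor and repeat whichever challenge exposed a deficit.

Correctable deficits across several stimuli would support impaired signalling despite your first result.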